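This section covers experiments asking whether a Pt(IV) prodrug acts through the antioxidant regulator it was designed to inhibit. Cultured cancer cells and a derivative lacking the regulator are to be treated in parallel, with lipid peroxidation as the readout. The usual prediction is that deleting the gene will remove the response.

1. Plan to measure active-drug exposure in each genotype. In liver cancer cells, such a deletion can remove the prodrug response and leave cisplatin's, most likely by slowing Pt(IV) reduction. Other systems need checking before a lost response is taken as mechanism.
2. Treat both lines with vehicle, prodrug and free cisplatin in one run, keeping the raw baselines. Published results disagree on knockout responses to cisplatin and on the need for glutathione, so rely on your own cells.
3. Investigate an assay ceiling or broad resistance when neither drug works in the knockout, since either could hide a response.
4. Collect a time course of cell pellets. Determine total platinum for uptake, and use liquid chromatography–mass spectrometry to follow intact prodrug and freed ligand. These measurements decide the interpretation when only the prodrug fails.
5. Treat glutathione as background information. Protein cysteines can support reduction, so a low value does not prove poor activation and a normal one does not exclude it.
6. Correct any shortfall in active-drug exposure and repeat. Attribute the response to the regulator only when equally exposed knockout cells still fail to respond.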